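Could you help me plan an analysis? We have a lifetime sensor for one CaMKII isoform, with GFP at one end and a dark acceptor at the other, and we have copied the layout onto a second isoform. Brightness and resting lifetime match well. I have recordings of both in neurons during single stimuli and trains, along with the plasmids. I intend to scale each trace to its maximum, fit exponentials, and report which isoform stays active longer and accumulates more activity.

First establish that both sensors form holoenzymes. A layout that suits one isoform can disrupt another, and matching brightness and resting lifetime will not reveal this. CaMKII stays active through phosphorylation between adjacent subunits, so a poorly assembled sensor should decay early and accumulate less. Scaling leaves that error intact.

1. Size the sensors, which matters most. Separately express each one and a singly tagged reference of the same isoform in HEK293 cells for two days. Sonicate in buffered saline, ultracentrifuge, and run the supernatant on Superose 6, exciting at 475 nm and detecting at 507 nm. Compare the peak area near the reference with that of later, smaller species. Exclude cleavage on a denaturing gel.

2. Cross-check the lysates and a monomeric control by fluorescence correlation spectroscopy. Fit G(t) = G(0)/[(1 + t/T)√(1 + (w/z)²t/T)], where T is diffusion time and w and z are the lateral and axial focal radii measured with beads. With two-photon excitation, D = w²/(8T). Expect roughly 10 µm²/s for holoenzymes and 60 for truncated monomers, but rely on your controls, since one fitted value can conceal a mixture. Coexpress increasing proportions of untagged subunits to test coassembly.

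3. Image mutants. Blocking calmodulin binding should eliminate the response, and removing the autophosphorylation site should speed decay, about tenfold in α. A sensor already as fast as that mutant may lack sustained activity.

4. If assembly is poor, change linkers, move tags or add untagged subunits, then size and image again. A difference that vanishes with restored assembly points to an artefact. Calibrate amplitudes separately, because a second acceptor alone can double the signal.

Evidence for this defect comes from the β sensor in cell-line lysate, and native neuronal subunits might partly rescue it. Your isoforms may truly differ, but until these checks pass, report a difference between sensors and name assembly as a possible cause.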